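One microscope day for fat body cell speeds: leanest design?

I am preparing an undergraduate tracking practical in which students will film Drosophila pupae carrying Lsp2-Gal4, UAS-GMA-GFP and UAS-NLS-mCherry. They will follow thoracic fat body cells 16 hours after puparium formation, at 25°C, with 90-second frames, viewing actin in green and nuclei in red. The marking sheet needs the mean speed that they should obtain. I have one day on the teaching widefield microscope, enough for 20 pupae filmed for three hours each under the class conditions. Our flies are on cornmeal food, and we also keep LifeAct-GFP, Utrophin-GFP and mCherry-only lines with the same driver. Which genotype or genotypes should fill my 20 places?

It helps to begin with what the number is for. The marking sheet should predict what students will measure with their own flies and microscope. That is a narrower job than finding how fast an unlabelled fat body cell moves, and it determines which sources of error matter.

One reasonable worry is that actin reporters can change the behaviour they reveal. GMA, LifeAct and Utrophin all bind actin filaments, so any of them might alter speed, and the mCherry-only line might seem a useful control. But suppose GMA did slow the cells. It would slow the students' cells too, and the slower value would be the correct one for marking. Dividing the places among four lines would leave only five pupae of the relevant genotype, in exchange for a comparison that could not change the sheet.

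The measurement itself is imperfect in similar ways. A widefield image misses movement in depth, 90-second frames cut the corners of a wandering path, and small errors in locating a nucleus add apparent movement. These effects are shared when you film and track as the class will. The same holds for light exposure, cornmeal food and any change in speed as the pupae age over three hours. The cells are large and their red nuclei give a clear point to follow, so the frame interval should be adequate.

What remains is variation between animals. Cells in one pupa share its age, health and mounting, so the pupa is the independent unit. Twenty should give a useful mean and show how far a student's result could reasonably fall from it, even if a few films are unusable.

Fill all 20 places with the class genotype, Lsp2-Gal4, UAS-GMA-GFP and UAS-NLS-mCherry, filmed and tracked under class conditions. Put the average of the pupal means on the marking sheet, with their spread as the guide to acceptable answers. I am confident that no other line is needed.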